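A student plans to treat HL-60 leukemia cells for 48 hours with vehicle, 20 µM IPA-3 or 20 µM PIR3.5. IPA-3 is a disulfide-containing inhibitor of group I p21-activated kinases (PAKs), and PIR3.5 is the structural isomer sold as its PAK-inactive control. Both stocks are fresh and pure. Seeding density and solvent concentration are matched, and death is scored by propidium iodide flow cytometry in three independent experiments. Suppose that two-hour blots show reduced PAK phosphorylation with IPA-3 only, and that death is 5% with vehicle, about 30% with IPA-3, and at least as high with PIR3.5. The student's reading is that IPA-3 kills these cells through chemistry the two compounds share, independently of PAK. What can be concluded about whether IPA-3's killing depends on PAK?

Fresh, pure stocks make degradation products an unlikely explanation, and matched solvent and seeding remove two more. Propidium iodide doesn't identify the route to death, but a rise from 5% to about 30% across three experiments is a reasonable measure of killing. The blots support early PAK inhibition by IPA-3 and not by PIR3.5, though they don't cover the remaining 46 hours.

So PIR3.5 kills without detectable early PAK inhibition. The student then assumes that whatever it does to these cells, IPA-3 does equally. Does that follow?

PIR3.5 was chosen because it fails to inhibit PAK, which says nothing about its other activities. Both compounds are aromatic disulfides that could modify protein thiols or disturb redox balance, so shared toxicity is plausible. But moving the substituents changes shape and disulfide reactivity, and reduction releases different thiol products. Uptake and protein targets could differ too. The rearrangement that removes activity against PAK could therefore add or strengthen a toxicity that IPA-3 barely has at 20 µM.

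I can now construct two accounts. In one, both compounds kill through thiol chemistry, and PAK inhibition is incidental. In the other, IPA-3 kills by inhibiting PAK, while PIR3.5 kills through a target of its own. Both predict these blots and these death counts, as would a mixture. Similar percentages don't identify a common cause, and I can't subtract PIR3.5 death as though it were IPA-3's background.

Would a thiol antioxidant separate them? Not cleanly, because reducing IPA-3's disulfide also destroys its ability to inhibit PAK, so either account predicts rescue. An unrelated PAK inhibitor or a knockdown would show whether losing PAK can kill these cells, but not whether IPA-3 kills that way. The direct test is to maintain PAK signalling during IPA-3 treatment with an active, inhibitor-resistant form, confirm that the signalling persists, and see whether death falls.

I'd report that IPA-3 reduces PAK phosphorylation and kills HL-60 cells, and that PIR3.5 is itself toxic and so is an uninformative negative control for death here. Whether IPA-3's killing depends on PAK remains unresolved.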